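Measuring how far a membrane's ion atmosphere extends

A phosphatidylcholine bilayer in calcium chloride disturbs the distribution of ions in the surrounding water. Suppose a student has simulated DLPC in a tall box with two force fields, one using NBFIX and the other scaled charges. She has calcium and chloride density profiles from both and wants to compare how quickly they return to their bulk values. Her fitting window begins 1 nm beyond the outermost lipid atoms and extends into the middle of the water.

Density profiles are the right measurement for this task. They become misleading when used to compare binding among the headgroups, where a hydrated ion and a lipid-coordinated ion can lie at equal depth. That question requires counting ions in contact with lipid oxygens. The student's window contains no lipid atoms, so every ion in it is free of the membrane and there are no hidden states to separate.

She should center the bilayer, average the two sides, and divide each ion's profile by its plateau density. Where deviations from the plateau are small, she can fit ρ(z)/ρbulk − 1 = A exp(−z/λ), with z measured from the start of the window. The fitted λ is the decay length. The box must be tall enough to show a true plateau, and fits to separate time blocks provide the uncertainty.

Because screening depends on ionic strength, she should compare λ at matching bulk concentration, estimated as 55.5 M times the calcium-to-water number ratio at the plateau. The overlaid curves and fitted lengths then answer her question.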